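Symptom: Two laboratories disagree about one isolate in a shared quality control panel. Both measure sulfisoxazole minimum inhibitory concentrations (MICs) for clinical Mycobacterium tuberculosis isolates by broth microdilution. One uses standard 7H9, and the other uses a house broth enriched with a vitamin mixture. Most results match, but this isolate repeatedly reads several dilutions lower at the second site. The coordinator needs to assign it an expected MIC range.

The usual first move is to exchange drug stocks and standardize the inoculum. However, a bad stock should affect the whole panel, and neither measure removes the difference between the broths. Check whether the vitamin mixture contains B12.

Some strains, including CDC1551, have defective MetH and depend on a second methionine synthase, MetE, to recycle methylfolate. B12 represses MetE, so their folate becomes trapped and sulfonamide MICs plunge. Standard 7H9 has no B12. Both laboratories could therefore be measuring correctly.

1. Inspect the isolate's metH sequence for truncations. Test it beside a MetH-intact reference and, if one exists, a matched complemented strain.

2. Give both sites the same base: 4.7 g/L 7H9, 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol.

3. Split it three ways. Leave one portion alone, add B12 to another, and add B12 plus 1 mM L-methionine to the last. Begin with 1 µM cyanocobalamin, away from light, and adjust until additional vitamin makes no difference.

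4. Dispense doubling drug concentrations, initially about 0.03–64 µg/mL, and roughly 10,000 washed cells per well. Score viability with MTT after seven days at 37°C.

5. Disregard any series whose own drug-free wells fail to grow. B12 can deprive a defective isolate of methionine without any drug present.

6. Calculate the ratio of the unsupplemented MIC to the B12 MIC. A large value unique to this isolate supports the diagnosis. Incomplete reversal by methionine suggests more than simple starvation.

If the pattern holds, assign separate ranges for each medium and never average them. The B12 value may better reflect life inside host cells, which appear to supply the vitamin. To check, count colonies of both genotypes from treated and untreated macrophages in 10% fetal bovine serum at 0 and 72 hours. Few tuberculosis backgrounds have been examined, the trap is inferred from other bacteria, and neither MIC establishes how a patient would respond.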